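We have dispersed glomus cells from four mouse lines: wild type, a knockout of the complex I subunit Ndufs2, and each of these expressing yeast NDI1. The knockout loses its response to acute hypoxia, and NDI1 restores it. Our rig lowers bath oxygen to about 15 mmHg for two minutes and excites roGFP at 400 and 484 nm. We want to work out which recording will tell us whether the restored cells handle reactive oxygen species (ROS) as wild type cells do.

Begin with what feeds each compartment. As a bookkeeping approximation, write the hypoxic change in matrix ROS as M = L − D. Here D is the production lost from matrix dehydrogenases as oxygen falls, and L is any extra leak from NDI1.

Without NDI1, L is zero, so M is negative in both wild type and knockout. With NDI1, accumulating reduced ubiquinone is thought to stall the enzyme, which spills electrons on its matrix side. L then outweighs D, and M becomes positive. Nothing here requires complex I to be absent, so wild type with NDI1 also reverses and is no neutral control.

Now write the intermembrane space change as S = C + P, where C is the native complex I signal and P is extra peroxide arriving from the matrix. Either term can make S positive. A normal-looking S therefore cannot identify the source, whereas the sign of M separates the cases. The procedure follows.

1. Place roGFP in the matrix, the compartment NDI1 faces, in all four lines.

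2. Eliminate any coexpressed GFP, which would add unrelated fluorescence.

3. Record single cells continuously through baseline, hypoxia and recovery. Oxidation favors excitation at 400 nm over 484 nm, so background-subtracted R = F400/F484 increases with it.

4. Compute ΔR = R(hypoxia) − R(baseline) before reoxygenating. Its sign estimates the sign of M.

5. Confirm the return to baseline and test the probe with 0.1 mM hydrogen peroxide.

6. Compare signs across lines, taking magnitude and variability from a pilot.

7. Measure NADH autofluorescence with 1 µM rotenone, which inhibits complex I but spares NDI1. Wild type NADH should climb and respond no further to hypoxia. NDI1 cells should barely react to rotenone and retain their hypoxic rise. Rescue may also speed that rise.

A reversible positive ΔR unique to the NDI1 lines indicates changed ROS compartmentalization. It leaves causation open, because NADH signaling recovers too. L and P are inferred from limited evidence, so remeasure the sign for other cells, enzymes or prolonged hypoxia.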